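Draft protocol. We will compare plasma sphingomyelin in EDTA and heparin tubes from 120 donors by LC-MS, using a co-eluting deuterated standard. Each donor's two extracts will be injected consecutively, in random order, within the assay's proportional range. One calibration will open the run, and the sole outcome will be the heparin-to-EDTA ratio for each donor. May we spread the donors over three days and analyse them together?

Comments. A reference trusted across days invites scrutiny, because a shifting benchmark can pass for an effect. Glycated collagen, for example, seems more extensible because its starting spacing has shortened. Sphingolipid calibration slopes can also shift despite deuterated standards, so comparing early with late samples calls for local curves.

That error requires the compared measurements to experience different slopes. Yours are minutes apart, so the prevailing slope multiplies both alike and cancels from each donor's ratio.

1. Calibrate once, as drafted.
2. Run the pairs over three days.
3. Analyse all 120 log ratios together, reporting their mean and confidence interval.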